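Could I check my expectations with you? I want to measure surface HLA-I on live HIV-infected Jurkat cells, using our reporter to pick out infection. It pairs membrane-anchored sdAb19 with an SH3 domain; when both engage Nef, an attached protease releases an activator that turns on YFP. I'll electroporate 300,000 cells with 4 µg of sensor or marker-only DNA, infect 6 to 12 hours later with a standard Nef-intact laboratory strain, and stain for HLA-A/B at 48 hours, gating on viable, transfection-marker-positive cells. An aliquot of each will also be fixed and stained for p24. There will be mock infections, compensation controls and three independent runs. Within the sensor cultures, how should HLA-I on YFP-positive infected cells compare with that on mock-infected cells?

Nef normally removes HLA-A/B from the surface, so infected cells would ordinarily stain lower than mock. Electroporation and plasmid DNA can stress cells and shift HLA-I, but your mock cultures share that treatment. YFP spillover should be handled by compensation, and fixation only touches the p24 aliquot.

The component with a consequential second job is the sensor. Its SH3 domain binds Nef's proline-rich motif, which Nef also needs to downregulate HLA-I through AP-1. Although sdAb19 alone largely spares that function, pairing it with SH3 gives a tight, two-site grip that covers the relevant surface. Downregulation could survive if Nef substantially outnumbered the sensor, but 4 µg of DNA in 300,000 cells favours high expression, the sensor has a head start, and your YFP gate selects cells in which it has engaged Nef.

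I would therefore expect HLA-I on YFP-positive cells to be close to mock levels, with downregulation much reduced or absent. That would not mean the virus lacks functional Nef. To confirm it, stain HLA-A/B before fixing your p24 aliquots, then compare p24-positive, marker-positive cells from sensor and marker-only cultures, each against its own mock. A clear drop with marker alone and little with the sensor would show interference. Use the marker-only cultures to measure the virus's unperturbed effect.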